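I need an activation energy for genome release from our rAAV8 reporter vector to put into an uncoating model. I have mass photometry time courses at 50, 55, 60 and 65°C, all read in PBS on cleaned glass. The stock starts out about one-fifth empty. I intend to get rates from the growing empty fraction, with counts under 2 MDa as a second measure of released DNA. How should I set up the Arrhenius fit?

Hold off on fitting, because neither readout yet measures release.

Your low-mass window can be dominated by background associated with capsids binding and unbinding. Above roughly 60°C, capsids carrying VP1/VP2 stick and that background collapses, although VP3-only capsids would retain it. The bias thus changes across your temperature range, and neither blanks nor unheated stock can correct it.

Replot signed histograms and compute unbinding/(binding + unbinding) from mirrored capsid windows. Exclude broad low-mass signal that follows this ratio on both sides of zero. Accept a peak near 0.7–1 MDa as DNA only if nuclease eliminates it.

Your existing empties also gain share whenever full capsids aggregate or disintegrate faster. Repeat with verified empty-free stock, or follow each population against spiked pBR322 on APTES-coated glass, rechecking adhesion there. Require empty fractions to exceed a verified full-only control's mean plus three standard deviations. Measure before and after digestion, since tethered genomes leave capsids at full mass, and estimate aggregation from the absorbance lost in a slow spin.

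If real ejection remains, extract its rate constants and fit ln k against 1/T in kelvin. The slope is −Ea/R.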